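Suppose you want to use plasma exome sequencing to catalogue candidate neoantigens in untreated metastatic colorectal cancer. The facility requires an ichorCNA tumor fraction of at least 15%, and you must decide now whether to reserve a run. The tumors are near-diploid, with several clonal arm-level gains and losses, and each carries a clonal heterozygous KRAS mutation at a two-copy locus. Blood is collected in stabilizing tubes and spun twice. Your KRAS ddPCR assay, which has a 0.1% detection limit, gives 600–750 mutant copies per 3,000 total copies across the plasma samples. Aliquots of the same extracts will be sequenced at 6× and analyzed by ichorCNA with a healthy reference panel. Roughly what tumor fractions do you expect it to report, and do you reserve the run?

Your ddPCR counts mutant and wild-type KRAS molecules, and 600 to 750 out of 3,000 is an allele fraction of 20 to 25%. Each tumor genome contributes one mutant and one normal copy, so the tumor's share of the DNA is twice that, or 40 to 50%.

What ichorCNA responds to is different, namely shifts in read depth across large stretches of the genome. A tumor with no copy changes would be invisible however abundant it was, but yours have several clonal arm-level gains and losses. At this tumor fraction, a single-copy change shifts depth by 20 to 25%, which is far above the counting noise in large bins at 6× coverage.

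Other things can move depth too. GC content and mapping biases should be largely handled by the correction and healthy panel, and inherited copy variants are mostly too short to mimic whole arms. White cell DNA would dilute the signal, but stabilizing tubes and two spins limit that, and any dilution is already included in the ddPCR figure because the extracts are the same.

Could the KRAS figure be inflated? Amplification of the mutant allele would undermine the doubling, but you have specified a heterozygous two-copy locus. A blood cell clone is an implausible source of so much of the tumor's own mutation across patients, and assay background is hundreds of times lower. Shorter tumor fragments may be recovered differently by PCR and library preparation, though hardly enough to produce a threefold gap. The software can also choose the wrong ploidy, but near-diploid genomes with clonal gains and losses are a favorable case.

I expect ichorCNA to report roughly 40 to 50%, give or take several points, and I would reserve the run now. When the results arrive, just confirm that the selected solution is near diploid. I am very confident of clearing 15%, and somewhat less sure of the exact range.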